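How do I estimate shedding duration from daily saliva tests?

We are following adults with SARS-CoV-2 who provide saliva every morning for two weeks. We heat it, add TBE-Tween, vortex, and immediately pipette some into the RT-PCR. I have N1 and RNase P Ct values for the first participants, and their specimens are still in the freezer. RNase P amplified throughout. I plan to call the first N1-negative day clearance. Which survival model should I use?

Best answer: Recheck those negatives before fitting anything. Vortexing just before transfer can carry inhibitory particles into the reaction, raising Ct and making clearance look early. Retest, leaving the heated, buffered tubes upright for at least five minutes and pipetting only the upper liquid, without remixing. Even then, some specimens lose viral signal while RNase P amplifies normally, so confirm the negatives that define clearance using extracted RNA. Results on settling differ between labs, so check the benefit by running individual spiked negative salivas both mixed and settled.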